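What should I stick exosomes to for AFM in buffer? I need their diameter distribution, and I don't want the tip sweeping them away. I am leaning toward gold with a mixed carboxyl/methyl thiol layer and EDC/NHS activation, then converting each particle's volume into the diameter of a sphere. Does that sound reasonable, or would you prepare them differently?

Covalent coupling to that gold plus a volume correction is the usual choice, but it can badly undersize exosomes. Some come out about half as large as on poly-L-lysine/glutaraldehyde mica, even after the correction, and further from their electron microscopy size. Fewer attach, too.

Give freshly cleaved mica 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then your sample, for 30 minutes each with PBS rinses. Image in PBS and estimate diameter as (D²H)^(1/3), where H is height and D is tip-corrected width at half height. Make this mica your starting surface.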